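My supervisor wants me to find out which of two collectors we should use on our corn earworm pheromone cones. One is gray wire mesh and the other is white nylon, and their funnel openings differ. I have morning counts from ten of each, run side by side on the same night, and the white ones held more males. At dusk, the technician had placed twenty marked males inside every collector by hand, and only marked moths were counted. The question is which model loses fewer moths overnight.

Gray against white makes me pause. When wild males have to fly to a trap, brightness against the crop seems to help them find it. A fuller white collector could then reflect more arrivals, and I would need to match the outsides, perhaps with white cheesecloth, before crediting its funnel.

Here, though, every counted moth was put inside by hand. None had to locate a trap, and wild arrivals were excluded. Visibility during the approach cannot have contributed to these numbers, so I can treat them as ordinary retention data.

For each collector, I will divide the marked males remaining by twenty. I will subtract the wire value from the nylon value within each neighboring pair, then report the mean of the ten differences with a confidence interval. The pairs are my replicates, since moths sharing a collector are not independent.

If the interval lies above zero, I will recommend the nylon model for holding moths overnight. That answers the question without wrapping anything or repeating the work.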